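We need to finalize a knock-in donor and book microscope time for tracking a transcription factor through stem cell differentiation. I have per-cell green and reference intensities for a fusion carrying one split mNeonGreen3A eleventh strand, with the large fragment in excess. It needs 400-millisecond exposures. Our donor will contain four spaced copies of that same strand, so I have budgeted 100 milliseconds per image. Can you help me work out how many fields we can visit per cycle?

A schedule built on 100 milliseconds would promise too many fields and leave them underexposed. Four native mNeonGreen3A strands are only slightly brighter than one, so you would still need roughly 300 milliseconds. The repeats probably self-associate, although direct evidence for that is lacking.

Fix the donor first. Drop the terminal aspartate and both methionines from each strand, preserving residues 1–13 and the spacers. Build alternatives ending in one or two extra aspartates, with and without a phenylalanine-to-tyrosine change at position 12.

Judge them in four-copy form against the native array, since single-copy data cannot settle this. Use H2B fusions with a cotranscribed reference, fourfold excess marked large-fragment plasmid, and constant total DNA. Let B be the median green-to-reference ratio among marker-positive cells. Benchmark against intact protein, and reject candidates with aggregates or shifted emission.

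Then estimate exposure as 400 milliseconds × B(original single tag)/B(chosen array), measuring both on H2B. Verify it on your transcription factor. Divide the cycle time by the time per field, including stage movement and focusing, to get your field count.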